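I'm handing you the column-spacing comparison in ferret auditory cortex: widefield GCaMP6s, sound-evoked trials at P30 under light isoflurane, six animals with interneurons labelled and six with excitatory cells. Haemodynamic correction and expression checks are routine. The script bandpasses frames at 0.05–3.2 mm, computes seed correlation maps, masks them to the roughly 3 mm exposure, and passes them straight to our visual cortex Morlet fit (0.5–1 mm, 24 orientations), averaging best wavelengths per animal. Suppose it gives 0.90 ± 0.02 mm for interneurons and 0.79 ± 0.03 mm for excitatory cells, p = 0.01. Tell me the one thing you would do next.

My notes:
The difference looks tidy, and the test uses animals as its units, so I am not worried about thousands of seeds inflating the significance. Blood vessels and uneven expression could create spatial structure, but both are already checked. Isoflurane and shared sound responses could broaden correlations, though the groups get the same treatment. What bothers me is whether these numbers measure a spacing at all.

The Morlet fit comes from visual cortex, where repeating modules can be taken for granted. Here nothing establishes repetition before the script chooses a best wavelength, and it will choose something between 0.5 and 1 mm for any map. Every seed map has a peak around its seed, even if correlation simply fades with distance. A filter extending to 3.2 mm also retains structure as wide as the exposure, including broad tonotopic responses. That power would push fits towards the upper limit, and 0.90 is uncomfortably close to it.

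Masking adds another route to the same answer. In a 3 mm window, a wavelet spanning several cycles overlaps the boundary from most positions, and cutting off a broad positive correlation creates an edge it can respond to. Averaging many such fits could give very small errors. If interneuron activity is merely correlated over longer distances, the groups could differ reproducibly without either having columns. Tightening the filter would not settle this, because a narrow passband can manufacture ripples itself.

My next step is to run a nonperiodic null through the unchanged script. For each animal I will simulate frames whose correlations decay smoothly, matched to that animal's overall falloff, trial count and mask, with no preferred wavelength. Simple phase scrambling would retain any real spectral peak, so it will not serve. If these frames reproduce roughly 0.90 and 0.79, the fit gives no evidence of different column spacing. I think that outcome is more likely than not, and I will hold the spacing claim until I see it.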